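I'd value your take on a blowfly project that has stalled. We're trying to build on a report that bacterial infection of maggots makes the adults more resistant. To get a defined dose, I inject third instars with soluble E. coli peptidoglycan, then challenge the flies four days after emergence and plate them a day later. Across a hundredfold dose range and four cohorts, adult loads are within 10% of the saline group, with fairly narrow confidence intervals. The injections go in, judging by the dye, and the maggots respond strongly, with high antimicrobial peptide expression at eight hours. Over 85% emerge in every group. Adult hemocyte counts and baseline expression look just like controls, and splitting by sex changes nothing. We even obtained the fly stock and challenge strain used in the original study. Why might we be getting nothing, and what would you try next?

My best bet is that soluble peptidoglycan doesn't reproduce the part of infection that matters. It gives a brief immune pulse and is then degraded, whereas live bacteria can persist, sometimes through metamorphosis, and keep stimulating the adult. Your strong larval response followed by normal adult baselines fits that. With tight intervals across four cohorts and a hundredfold range, I'd believe the negative and stop adjusting the dose.

The next possibility is that protection needs something else that whole bacteria supply, such as particles to phagocytose, other microbial molecules or tissue damage. Route and timing could matter too, particularly if the original study fed the bacteria or used younger maggots. Finally, if their evidence was survival, the benefit could be tolerance, which plating would miss.

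I'd go back to live infection, using their priming organism, dose, route and larval age. Alongside it, run saline, your peptidoglycan and the same bacteria heat-killed, with killing confirmed by plating. Killed cells may also be degraded too soon, so add an arm with undegradable beads (1 µm carboxylate-modified microspheres, starting at 0.2% solids in PBS). These test a lasting stimulus without infection, though they may not work in blowflies. If the bacterial dose is unclear, pilot roughly a thousand to a million CFU per maggot and take the highest that preserves emergence, so you aren't just selecting hardy survivors. Use three cohorts with about 15 to 20 individually plated adults per arm, and follow survival in their siblings.

Also plate surface-sterilised pupae and unchallenged adults. Distinguishable markers on the priming and challenge strains will let you detect carryover without confusing it with the challenge load.

If both live and killed bacteria protect, whole cells are what you were missing, and frozen killed aliquots give you your defined dose. If live bacteria and beads protect but killed cells don't, the stimulus probably has to persist but needn't be alive. If only live bacteria work, continuing infection or damage becomes likelier, and clearing the infection with an antibiotic at different times, with antibiotic-only controls, will help separate them. If even live infection fails, ask the authors about diet, rearing temperature and challenge dose before investing more, because the effect may depend on their conditions or microbiota.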